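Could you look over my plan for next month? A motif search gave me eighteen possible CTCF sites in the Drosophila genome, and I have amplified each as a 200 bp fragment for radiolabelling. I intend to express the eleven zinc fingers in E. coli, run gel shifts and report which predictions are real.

Express the whole coding sequence as a GST fusion instead. The fingers alone can miss genuine sites that full-length fly CTCF binds, so their negatives would be inconclusive. E. coli makes enough active full-length protein for this job. Check that your purified fusion is intact (calculated mass about 120 kDa), then screen all eighteen fragments alongside GST alone, a known site and an unrelated probe. Reject a prediction only if it stays unshifted throughout a titration of full-length protein that shifts the known site.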